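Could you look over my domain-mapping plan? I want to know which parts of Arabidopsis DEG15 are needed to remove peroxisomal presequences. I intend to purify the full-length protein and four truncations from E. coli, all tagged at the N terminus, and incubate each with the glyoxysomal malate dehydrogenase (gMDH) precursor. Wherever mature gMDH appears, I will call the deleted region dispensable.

That scoring could make an essential domain look dispensable, because correct cleavage of this precursor has also been attributed to a protease unrelated to DEG15.

Qualify the full-length enzyme first. Give it gMDH, thiolase and citrate synthase precursors, with parallel tubes containing buffer or inactive enzyme. If all three mature only with active enzyme, compare your truncations on all three.

Be ready for gMDH alone to mature, as is reported for this kind of preparation. You would then need proof that the other two can be cut in your assay, so run non-denatured wild-type and deg15 cotyledon extracts alongside. If only wild type processes them, your enzyme is deficient or missing something from the plant. Failure of wild type, or equal cutting by the knockout, leaves your enzyme unjudged.

In either case, do the mapping in stable transgenic deg15 plants. Keep the C-terminal targeting signal, PTS1, on every construct, and immunoblot dark-grown cotyledons for precursor and mature gMDH and thiolase. Full-length DEG15 restores both cleavages, so make it your positive control, and score a truncation as defective only when you can detect its protein.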